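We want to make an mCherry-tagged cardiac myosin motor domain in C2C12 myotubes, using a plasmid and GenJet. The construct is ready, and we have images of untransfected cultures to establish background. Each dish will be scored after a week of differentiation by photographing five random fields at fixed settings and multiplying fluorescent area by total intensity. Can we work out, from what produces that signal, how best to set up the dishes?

A fluorescent myotube appears only when cells have both taken up plasmid and fused. As a rough guide, therefore, protein yield equals the amount of myotube formed multiplied by its average expression. Neither factor can be sacrificed.

The supplier's suspension transfection sacrifices the first, because many replated cells stay round and few fuse. Transfecting finished myotubes sacrifices the second. It follows that DNA should enter before fusion, with the cells still attached and touching, at about 95% confluence.

Complexes should also stay concentrated while covering the layer. For a 35 mm dish, incubate 2 µg DNA and 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes at room temperature. Drop this onto cells whose medium has been replaced with 200 µL serum-free DMEM. After 20 minutes at 37°C, add 2 mL growth medium.

The cells are already dense enough to fuse, so rinse 3.5 hours later and supply differentiation medium containing 2% horse serum and 1 µM insulin. Feed daily until day 7. These timings have limited support, so check yours with a Western blot time course.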